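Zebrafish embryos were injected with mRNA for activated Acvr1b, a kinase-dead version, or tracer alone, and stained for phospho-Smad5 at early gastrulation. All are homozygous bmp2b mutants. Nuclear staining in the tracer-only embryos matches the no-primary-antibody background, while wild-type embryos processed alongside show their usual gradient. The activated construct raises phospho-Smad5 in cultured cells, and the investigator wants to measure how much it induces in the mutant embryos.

Measured intensity consists of background B, surviving endogenous signal, and the signal D induced by the construct. If E is the starting endogenous signal and f is the fraction retained, then:

I = B + fE + D

Controls give B + E, so subtracting them leaves D − (1 − f)E.

The second term matters in tissue with active BMP signaling. There, an overexpressed receptor can occupy shared type II receptors and lower total staining, which calls for testing with extra partner. These mutants, however, stain at background. With E effectively zero, there is no signal to suppress, and ordinary subtraction gives the answer:

D = I(activated) − I(tracer only)

Measure tracer-positive nuclei at matched stages and positions with identical imaging settings. Average within each embryo, then report the difference between groups with a confidence interval, treating embryos as replicates. Compare the kinase-dead group in the same way to check that any increase requires kinase activity. A positive difference can be read as induced Smad5 phosphorylation in this background, and no partner co-expression is needed.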